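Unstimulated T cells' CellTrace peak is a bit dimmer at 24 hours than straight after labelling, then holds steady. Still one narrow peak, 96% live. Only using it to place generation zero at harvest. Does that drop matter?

No, that drop is normal. CellTrace labels cellular proteins, and over the first day or so the cells lose unbound dye and turn over the shortest-lived labelled proteins. What remains is much more stable. A single narrow peak that then holds steady, with 96% viability, is what good labelling looks like.

Place generation zero using unstimulated cells from the same labelling, harvested, stained and acquired alongside your stimulated samples. The freshly labelled reading would put it too high and could make undivided cells look as though they had divided.

Activated but undivided cells can sit slightly off the unstimulated peak because their size, autofluorescence and protein turnover change, so let the fitted position shift a little if needed. Later peaks should fall at roughly successive halvings of that intensity.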